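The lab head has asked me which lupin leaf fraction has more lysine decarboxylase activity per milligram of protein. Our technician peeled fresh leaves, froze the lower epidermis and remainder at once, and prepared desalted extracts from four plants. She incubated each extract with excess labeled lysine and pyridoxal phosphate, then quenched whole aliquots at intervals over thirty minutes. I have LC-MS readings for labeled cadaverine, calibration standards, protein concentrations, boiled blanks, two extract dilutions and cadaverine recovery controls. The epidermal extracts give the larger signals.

The labeled product found in a piece of living tissue reflects what it made or imported, minus what it lost. That is why incubating lupin peels in medium can mislead. They can lose nearly all their alkaloids within hours and appear to make none. For that kind of experiment, I would feed the whole leaf through its petiole and peel at harvest.

Here, the fractions were frozen as soon as they were separated, and the label was added to extracts. No living peel spent time in medium, and each aliquot includes everything in the reaction. An ordinary comparison of specific activities is appropriate, so I will proceed as follows.

1. I will convert the labeled cadaverine signals into amounts using the calibration standards, scaling each aliquot to the full reaction volume.
2. I will subtract the matching boiled blank at each time.
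3. I will check the recovery controls to see that added cadaverine is recovered similarly from both kinds of extract, as I would for any assay in crude material.
4. I will plot product against time and fit the initial linear portion for each reaction.
5. I will confirm that the rate scales with the amount of extract across the two dilutions.
6. I will calculate specific activity as nanomoles of cadaverine formed per minute divided by milligrams of protein in the reaction.
7. I will divide the epidermal activity by the remainder's activity for each plant, then summarize the four ratios on a log scale with a confidence interval. The plants are my replicates, and the aliquots are repeated readings.

If the epidermal advantage survives normalization, I will report higher extractable lysine decarboxylase activity per milligram of protein in the lower epidermis. I will call the other fraction the remaining leaf, since it contains veins and upper epidermis as well as mesophyll. The existing data are enough to answer the question.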